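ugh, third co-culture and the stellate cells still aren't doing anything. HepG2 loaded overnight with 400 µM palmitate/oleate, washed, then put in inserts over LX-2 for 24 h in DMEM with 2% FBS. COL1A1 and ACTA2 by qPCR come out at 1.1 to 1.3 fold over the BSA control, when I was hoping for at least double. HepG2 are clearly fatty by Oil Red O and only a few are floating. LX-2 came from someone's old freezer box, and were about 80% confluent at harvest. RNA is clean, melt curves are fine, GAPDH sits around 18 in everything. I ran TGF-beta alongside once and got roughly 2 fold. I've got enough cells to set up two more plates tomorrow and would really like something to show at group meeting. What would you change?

I suspect your LX-2 are already activated and have little room to respond, since even TGF-beta gave only twofold. Fatty HepG2 are also a mild stimulus, so 1.1 to 1.3 at 24 hours isn't surprising.

1. Rest the LX-2 overnight in 0.2 to 0.5% FBS and keep serum that low during co-culture, seeding to reach about 70% at harvest.
2. Use plate one to test the cells, with vehicle versus fresh TGF-beta1 at 5 ng/mL, in low serum and your usual 2%, for 24 and 48 hours.
3. Use plate two for a 48 hour co-culture in triplicate, comparing BSA, your current mix, and 300 to 400 µM palmitate alone. Oleate buffers the palmitate injury that drives fibrogenic signals. Check HepG2 viability, and include empty inserts taken through the palmitate loading and washes to catch carryover.
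4. Add SERPINE1 and CCN2, which often respond earlier and more strongly than ACTA2. You can run these on your existing cDNA tomorrow.

If TGF-beta gives threefold or more on COL1A1 but co-culture stays flat, the HepG2 signal is limiting, so try more HepG2 or 72 hours. If TGF-beta stays weak, get low-passage LX-2, and test the current vial for mycoplasma either way.

For group meeting, the Oil Red O, existing qPCR and new markers make a useful update even if the plates aren't ready.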